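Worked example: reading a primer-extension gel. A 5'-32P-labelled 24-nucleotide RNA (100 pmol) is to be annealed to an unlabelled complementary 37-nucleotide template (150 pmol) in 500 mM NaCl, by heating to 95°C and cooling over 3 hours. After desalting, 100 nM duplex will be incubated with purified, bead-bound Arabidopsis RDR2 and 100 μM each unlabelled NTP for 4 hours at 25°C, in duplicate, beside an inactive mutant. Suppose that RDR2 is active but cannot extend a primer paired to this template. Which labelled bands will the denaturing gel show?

I'll follow the labelled primer, since it is the only molecule the gel will report. At 95°C it unfolds, and brief heating without added magnesium should cause little breakage. It then cools slowly in high salt with a 1.5-fold excess of its complement, so nearly every copy finds a template. Desalting weakens the pairing, but a 24-base-pair RNA duplex remains stable at 25°C in ordinary reaction buffer. It should still be paired when it meets RDR2 and throughout the four hours.

Could a leftover primer fold back, or pair with another primer, and be extended into something resembling the 37-nucleotide product? It would have to escape the excess template, form a structure with a suitably paired 3' end, and be accepted by an enzyme that does not extend the intended duplex. It would then have to gain about 13 nucleotides. A visible band would need perhaps a percent or more of the label to take that route. Short, imperfect self-pairings compete poorly with 24 perfect base pairs, so I don't expect that.

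Meanwhile, roughly 50 nM template is left unpaired, and active RDR2 may copy it from scratch. Could that put a band near 37 nucleotides? The RNA might well be made, but the NTPs are unlabelled and the 32P stays on the primer's 5' end, so it would be invisible. Finally, hot formamide and the denaturing gel separate the primer from its template. Any duplex that survived would run slowly in the mutant lanes too.

I therefore expect one labelled band at 24 nucleotides in both RDR2 duplicates, matching the inactive mutant, with no labelled 37-nucleotide product or extension ladder. This gel alone would not distinguish active RDR2 from dead enzyme, so showing its activity would take a separate reaction with single-stranded template and a labelled NTP.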